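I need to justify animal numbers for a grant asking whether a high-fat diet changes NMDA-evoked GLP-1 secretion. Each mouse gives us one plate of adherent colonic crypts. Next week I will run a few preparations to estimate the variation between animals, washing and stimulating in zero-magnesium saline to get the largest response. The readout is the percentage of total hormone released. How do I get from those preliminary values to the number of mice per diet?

Change the buffer before estimating anything. Cultured crypts may come off the plate rapidly without Mg²⁺, and calcium does not reliably hold them. Loss during stimulation depletes the lysate and exaggerates percentage release, so you could end up powering a study of adhesion.

Wash with 1.2 mM Mg²⁺. Stimulate in it too, unless a full rehearsal at 1.2, 0.6, 0.3 and 0.1 mM supports less. Accept the lowest level at which before-and-after crypt counts, LDH leakage, basal secretion and forskolin/IBMX responses resemble those at 1.2 mM in both diet groups. Evidence for the detachment is slim, and this rehearsal is your own test of it.

Then collect the preliminary data, spinning supernatants and confirming attachment each time. Calculate NMDA minus vehicle for each mouse, and take the standard deviation, s. For 80% power at a two-sided 5% level, you need roughly 16 × s² / d² mice per diet, where d is the smallest diet difference worth detecting. Choose d conservatively, because the remaining Mg²⁺ will block many channels.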